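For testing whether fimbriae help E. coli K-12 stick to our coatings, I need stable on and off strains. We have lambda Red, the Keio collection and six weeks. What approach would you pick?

I'd lock the native type 1 fimbrial switch, fimS, by deleting its two recombinase genes, fimB and fimE. They are adjacent, so one lambda Red replacement freezes whichever orientation each cell had, giving you matched ON and OFF strains that need no inducer.

Start from the Keio fimE mutant, because FimE drives the switch strongly towards OFF and ON cells are much easier to recover without it. Enrich for them with two or three static LB passages of 24 to 48 hours at 37 °C. Then replace the region from fimB through the kanamycin cassette with the pKD3 chloramphenicol cassette, using 50 bp homology arms and leaving the switch and both inverted repeats intact. Grow pKD46 cells at 30 °C, induce with 10 mM arabinose, and select at 37 °C on about 15 µg/mL chloramphenicol.

Screen 24 to 48 kanamycin-sensitive colonies by orientation-specific PCR. If you get only OFF, enrich again after introducing pKD46, and if only ON, repeat from a shaken culture. Should one orientation still be missing, try restarting switching in one deletant with fimB on a temperature-sensitive plasmid, then cure it once PCR shows both orientations and retype single colonies. Restreak, remove the marker with pCP20, cure the plasmids and sequence the region. Keep two or three independent clones of each, and confirm that ON cells agglutinate yeast, that 1% mannose blocks this, and that OFF cells don't agglutinate. Allow three weeks, leaving three for the coatings.

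Run pilot assays meanwhile with Keio fimA against its parent, BW25113. That mutant is a dependable negative, though the parent may be mostly OFF and understate the effect. If locking stalls by week three, replace fimS with a constitutive promoter, accepting that expression will no longer be native. An inducible fimAICDFGH plasmid in a fim deletion is better if you want graded expression.

For adhesion, try matched suspensions at an OD600 of 0.1 for an hour, with standardized washes and an uncoated control. Mix gently, since vigorous shearing strips fimbriae, and include methyl mannoside to see whether binding depends on FimH's sugar pocket.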